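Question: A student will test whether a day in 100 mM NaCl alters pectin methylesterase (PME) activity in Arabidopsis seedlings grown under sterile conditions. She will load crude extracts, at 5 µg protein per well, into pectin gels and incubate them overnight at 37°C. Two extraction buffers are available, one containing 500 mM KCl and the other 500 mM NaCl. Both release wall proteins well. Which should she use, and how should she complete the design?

Model answer: Microbes on the seedlings could contribute pectin-modifying enzymes, but sterile culture excludes that source. More important is that sample preparation overwrites the variable under study. If a protein responds reversibly to some component of its environment, it reports the environment it is in now, whatever it experienced before. The NaCl buffer would expose control enzyme to five times the treatment concentration. Even with KCl, both extracts end up in matching ionic conditions, so their halos will look alike and she may wrongly decide that salt has no influence.

Salt appears to act on this system by stimulating the existing PME, leaving its quantity unchanged. She should therefore choose KCl, and then introduce NaCl deliberately where its effect can be seen. Buffer volumes must be equal in all wells, because potassium can affect PME too.

Each of at least three independent extracts should be shared between a water-supplemented gel and one supplemented with 100 mM NaCl, with boiled extract on both. Comparing gels tests direct activation, whereas comparing plant groups on the plain gel tests only extractable activity. The usual citrate-phosphate gel already holds about 100 mM sodium, so she needs a dose series to judge the effect's size. Lastly, she should assess methylesterification in the seedlings' own walls with a 2F4 dot blot, using aliquots de-esterified with Na₂CO₃ at pH 11 as controls.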